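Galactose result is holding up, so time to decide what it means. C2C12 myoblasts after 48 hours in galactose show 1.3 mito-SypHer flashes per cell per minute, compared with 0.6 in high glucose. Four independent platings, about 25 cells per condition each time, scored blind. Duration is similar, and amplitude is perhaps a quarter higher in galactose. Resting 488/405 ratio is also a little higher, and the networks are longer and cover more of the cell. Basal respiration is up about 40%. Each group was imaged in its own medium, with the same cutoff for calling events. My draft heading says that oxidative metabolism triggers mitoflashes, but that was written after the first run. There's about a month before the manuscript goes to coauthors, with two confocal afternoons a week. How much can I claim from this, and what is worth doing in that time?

You can claim that galactose adaptation roughly doubles detected flashes per cell, alongside higher respiration. "Triggers" goes further than that, since 48 hours changes much besides respiration. A flash is also a pH response to a brief depolarisation, so you could have more depolarisations or a larger share producing a visible flash. For now I'd write "Galactose-adapted myoblasts show more frequent mitoflashes."

I'd spend the month in this order:

1. Reanalyse the existing movies per mitochondrial area. More mitochondria give more events per cell, and this could explain a good part of your effect. Count a flash spreading through a connected network once, and show the four platings as paired replicates.
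2. Test the cutoff. Larger flashes cross a fixed threshold more often, so compare amplitude distributions and repeat the count at several thresholds. Also shrink the galactose deviations from baseline by 20% and detect again. Neither this nor the first step costs confocal time.
3. Use three or four afternoons for an acute medium swap. Image both cultures in both media, about 15 to 30 minutes after switching, with matched pH, glutamine and pyruvate. A rate that follows the imaging medium suggests current substrate use, while one that follows culture history suggests adaptation. Measure respiration after the same swap if possible.
4. Record TMRM with SypHer throughout those sessions, starting at 20 nM. Detect reversible drops in TMRM alone, then report their frequency and the fraction with a simultaneous flash. More drops point to initiation, and a higher fraction to the pH response. This may not hold in every cell type, so first check that your flashes coincide with clear drops in both media.
5. Use one afternoon for pH calibration with nigericin and monensin in high-potassium buffers. The higher resting ratio suggests a more alkaline matrix, and SypHer's nonlinear response could alter apparent amplitude.

Keep the remaining sessions for repeats. I'd skip a large inhibitor panel, because abolishing flashes with rotenone or antimycin shows that they need a working respiratory chain without explaining the galactose difference.

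If the increase survives normalisation and the threshold checks, "Adaptation to oxidative metabolism is accompanied by increased mitoflash frequency" is well supported. If it also follows respiration acutely, before the networks change, "promotes" becomes defensible. If only the fraction rises, say that depolarisations more often produce a detectable flash. If the increase vanishes per area, report that the extra flashes scale with the expanded network.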